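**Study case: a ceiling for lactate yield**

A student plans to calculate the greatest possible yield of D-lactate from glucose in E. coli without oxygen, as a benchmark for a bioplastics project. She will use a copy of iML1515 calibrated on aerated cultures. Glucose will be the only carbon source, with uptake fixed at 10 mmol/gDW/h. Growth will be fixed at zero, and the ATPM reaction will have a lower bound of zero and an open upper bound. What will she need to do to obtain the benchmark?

**Question 1. When can an aerobic calibration mislead an anaerobic calculation?**

It can mislead when the answer depends on fitted ATP maintenance, as it does when predicting the glucose needed for growth. For K-12 NCM3722 derivatives in glucose minimal medium, iML1515 fits give roughly 70 mmol ATP/gDW/h in fast aerobic growth. Anaerobic fits give about 20, with little dependence on growth rate. The gap is not consistent from lab to lab, so someone modelling growth should check predicted minimum uptake against a fast anaerobic culture. A mismatch beyond error calls for refitting both the slope and the intercept to anaerobic measurements.

**Question 2. Does either fitted value enter this student's result?**

Neither does. The required maintenance is

growth-associated coefficient × growth rate + non-growth-associated demand.

Her growth rate is zero, which removes the first term whatever its coefficient. Her ATPM lower bound is also zero, which removes the second. Refitting the coefficient and then applying these same settings would give an identical answer. This holds regardless of why aerobic and anaerobic fits differ, so she needs no new cultures.

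**Question 3. How should she calculate and report the yield?**

She should follow the ordinary procedure:

1. Close oxygen uptake and supply no alternative electron acceptor.
2. Fix glucose uptake at 10 mmol/gDW/h and biomass flux at zero.
3. Keep ATPM free to carry flux above zero, so that surplus ATP can be hydrolysed.
4. Allow D-lactate secretion and maximise it.
5. Divide lactate secretion by glucose uptake.
6. Confirm that carbon and electrons balance.

One glucose contains the carbon and electrons for two lactates, so the ceiling is 20 mmol/gDW/h, or 2 mol/mol. Using molar masses of about 90 for lactic acid and 180 for glucose gives 1.0 g/g. She should report this as the theoretical maximum with no growth or maintenance, and use it without refitting.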